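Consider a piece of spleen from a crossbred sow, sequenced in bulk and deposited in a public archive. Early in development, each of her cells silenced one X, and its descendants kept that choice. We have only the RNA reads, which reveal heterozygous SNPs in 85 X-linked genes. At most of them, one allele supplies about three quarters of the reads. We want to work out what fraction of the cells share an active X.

The usual reasoning equates read fraction with cell fraction, but different processes can produce the same reads.

If a fraction μ of cells uses one X, a fully inactivated heterozygous site has an expected reference fraction of μ or 1 − μ. Phase is unknown, so fold each observed fraction r into x = max(r, 1 − r). With normal noise, x has density Normal(x; μ, σ) + Normal(x; 1 − μ, σ). Maximize the likelihood over 0.5 ≤ μ ≤ 1, using at least ten bias-filtered SNPs outside pseudoautosomal and escape regions.

Now mix RNA equally from a balanced heterozygote and a homozygote. One allele contributes (0.5 + 1)/2 = 0.75 without any skew, and reference-bias filtering will not fix that. Mixing, however, also affects autosomes, whereas X-inactivation does not. Some public samples do show autosomal imbalance, although its cause is unsettled.

The control follows directly. Apply the same calling, filters and fit to this sow's two autosomes closest in size to the X. Reject the sample if either gives 0.60 or more. That boundary is empirical, so confirm that comparable samples typically give 0.50–0.60. Only if both pass does μ approximate her cell fraction.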